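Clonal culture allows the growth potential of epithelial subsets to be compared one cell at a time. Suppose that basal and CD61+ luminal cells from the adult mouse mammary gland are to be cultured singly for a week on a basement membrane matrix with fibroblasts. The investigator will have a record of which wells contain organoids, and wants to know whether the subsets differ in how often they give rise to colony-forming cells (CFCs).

The important detail is that one subset is luminal. About half of its CFC-containing wells show no organoid, whereas most positive basal wells do. Inspection therefore suggests a luminal deficit in frequency when the subsets are actually alike, and neither blinding nor replication removes it.

The check is to replate pilot wells from each subset after scoring them, including all that appear vacant. Each is treated separately with 5 mg/ml dispase for 60–90 minutes at 37°C and 0.25% trypsin/EDTA for 3–4 minutes, then pipetted. The cells are grown for 6–7 days in adherent culture with irradiated fibroblasts at 5% oxygen, in mammary colony medium containing serum, EGF and 10 µM Y-27632. Frequency equals wells yielding colonies divided by wells assayed.

Output is a separate quantity, and is about sevenfold higher in a typical positive basal clone. Both measures describe cells after culture. Pre-existing colony-forming activity requires assaying freshly sorted cells, and stem cell claims require transplantation.

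Inspection is acceptable when the paired readouts agree closely in both subsets. When the overlooked wells change the comparison, frequency must be measured by replating.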